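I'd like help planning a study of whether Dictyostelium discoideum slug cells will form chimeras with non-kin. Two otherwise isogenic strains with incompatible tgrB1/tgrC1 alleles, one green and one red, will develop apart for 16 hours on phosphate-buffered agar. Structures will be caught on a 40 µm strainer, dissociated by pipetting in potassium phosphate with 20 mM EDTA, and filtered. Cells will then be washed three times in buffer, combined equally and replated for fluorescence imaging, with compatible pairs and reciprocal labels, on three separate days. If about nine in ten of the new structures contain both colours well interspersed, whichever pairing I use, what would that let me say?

If this result misled you, the likeliest hidden step would be dissociation. Compatible pairs should mix whether or not recognition survives handling, and swapping labels wouldn't reveal its loss either. Could EDTA and pipetting have disabled it?

That seems unlikely. EDTA disrupts cation-dependent adhesion, whereas TgrB1 and TgrC1 are transmembrane proteins associated with EDTA-resistant contacts. You use no protease, three washes remove the chelator, and living cells can renew their surface proteins. To explain mixing in nine structures out of ten, the treatment would have to suppress recognition almost completely throughout reassembly while sparing multicellular development, which itself depends on these proteins. Putting aggregation-stage cells through the same treatment and seeing them segregate would confirm this, and would give you the direct comparison needed to claim a change with stage.

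The other possibility is scoring too early. Incompatible cells can enter the same aggregate before sorting, so fresh clumps might look mixed only temporarily. That matters for images taken soon after replating, but is a poor explanation once cells have rearranged into tipped mounds or slugs, so score those.

You could then say that cells dissociated at 16 hours readily form well-mixed chimeras despite incompatible tgrB1/tgrC1 alleles, with no evident difference from compatible pairs. Given that such mismatches cause segregation during aggregation, the likeliest reading is that this discrimination has weakened by the slug stage. The result wouldn't establish that intact slugs fuse in nature, that the proteins have stopped binding, or that both partners contribute equally to spores.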